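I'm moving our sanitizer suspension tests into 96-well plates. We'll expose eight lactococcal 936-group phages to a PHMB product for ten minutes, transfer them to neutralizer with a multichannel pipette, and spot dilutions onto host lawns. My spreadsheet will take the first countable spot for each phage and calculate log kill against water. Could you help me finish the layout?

Make room for 2, 10, 20 and 30 minutes, and calculate a titer from every countable spot, spotting beyond the first expected blank. PHMB titers can jump between times and dilutions, so one spot may mislead.

Reserve wells for equal phage additions to water and to previously neutralized sanitizer. If the latter gives clearly fewer plaques, improve neutralization and rerun.

Once that passes, look for rebounds or dilution mismatches exceeding the water wells' scatter. For those phages, report only minimum survival, the highest well-supported titer from ten minutes onward. For the rest, report log reduction in plaque-forming units.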